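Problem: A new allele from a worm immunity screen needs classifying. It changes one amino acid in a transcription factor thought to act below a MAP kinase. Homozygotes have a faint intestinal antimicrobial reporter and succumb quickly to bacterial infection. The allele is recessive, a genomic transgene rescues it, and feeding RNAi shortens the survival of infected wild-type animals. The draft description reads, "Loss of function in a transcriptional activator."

Solution: Hold that description. A factor that represses until signaled can become locked in repression, and such an allele can be recessive and rescuable. Removing the factor also shortens survival, because induction fails.

1. Most importantly, give the RNAi to the mutant itself, alongside wild type and empty-vector controls. Verify depletion, and score fluorescence separately from survival. A brighter reporter means the mutant product was holding expression down. Survival should recover only toward the null level.
2. Obtain two independent nulls. Calling your allele m, compare m/m, m/+, m/null, null/+ and null/null with wild type. If m/m and m/null are worse than null/null, the product is actively harmful.
3. Measure endogenous targets in infected and uninfected nulls and wild type. Lost induction shows a positive role, but normal basal expression leaves repression possible.
4. Cross a null into the kinase null. Restored basal expression, reversed by adding the factor back, indicates repression without signaling.

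Accept loss of function if the allele is never worse than the null and effective knockdown does not revert it. Meanwhile, write "recessive missense allele."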